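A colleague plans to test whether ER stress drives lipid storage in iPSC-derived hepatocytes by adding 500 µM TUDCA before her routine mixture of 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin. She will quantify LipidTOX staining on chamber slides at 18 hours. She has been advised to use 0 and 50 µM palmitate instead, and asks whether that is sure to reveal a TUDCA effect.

Yes, in the one line where this is established, TUDCA lowers lipid at those doses and that timing. At 200 µM palmitate the effect vanishes, so her routine plan risks wrongly dismissing ER stress. With a different line, she should run both low loads beside her usual one.

She should accept staining one-third to one-half as strong, retain the oleate and balance albumin. Besides carrier and thapsigargin-only chambers, each load needs fatty acids alone to gauge thapsigargin's addition. I recommend making the change, then requiring an unrelated chaperone to reduce lipid and stress markers before she claims the mechanism.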